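Anything introduced into a system brings bulk or workload with it. If the control receives nothing, those effects are attributed to the agent's special property.

Overproducing a protein in fly clock cells, for example, can shift activity between day and night. Unrelated proteins can do so too, possibly by straining protein upkeep, and parental flies making no extra protein cannot reveal this.

Likewise, acid and base streams meant to switch a surfactant on and off stir a shallow well even when a surfactant ingredient is omitted, perhaps because their densities differ. Only the clustering of floating droplets needs the surfactant.

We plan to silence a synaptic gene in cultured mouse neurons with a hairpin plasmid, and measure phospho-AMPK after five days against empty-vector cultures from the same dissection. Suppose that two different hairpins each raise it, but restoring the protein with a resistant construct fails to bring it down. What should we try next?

The empty vector reproduces delivery but omits hairpin production. A response to that workload would survive both a change of sequence and replacement of the protein. As with the extra protein and the liquid streams, we could be crediting one ingredient, the synaptic gene, with an effect of the whole treatment.

In Drosophila neurons, targetless hairpins can roughly double or triple head phospho-AMPK, perhaps by activating RNAi machinery. Driver-only flies, undriven flies and second hairpins cannot rule that out. For mouse neurons this is only a suspicion, to be tested before rebuilding the rescue construct.

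1. Express a hairpin with no mouse target from the same vector, at the same dose.
2. Include two or three hairpins against unrelated genes, and keep the empty vector.
3. Blot all cultures together. A general effect should put the non-targeting hairpin above the empty vector.
4. Test the knockdown against the non-targeting hairpin, and credit the gene only with a rise clearly beyond the control hairpins.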